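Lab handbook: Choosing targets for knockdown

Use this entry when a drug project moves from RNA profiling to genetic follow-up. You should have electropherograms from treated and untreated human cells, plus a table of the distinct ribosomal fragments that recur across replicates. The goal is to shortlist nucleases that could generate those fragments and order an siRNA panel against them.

1. Before ordering, run Mycoplasma PCR on the cultures that supplied the RNA. Infection can make drug-induced fragments sharp and repeatable while untreated RNA looks normal.
2. If positive, redo the treatment in cells confirmed clean, because the screen could otherwise chase an effect of contamination.
3. Accept a smear that grows with dose. Broad fragments are the typical chemotherapy response of uninfected cells.
4. Shortlist nucleases only for bands seen in clean cultures. Apoptosis and antiviral responses can produce such bands, but shape alone identifies no enzyme.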